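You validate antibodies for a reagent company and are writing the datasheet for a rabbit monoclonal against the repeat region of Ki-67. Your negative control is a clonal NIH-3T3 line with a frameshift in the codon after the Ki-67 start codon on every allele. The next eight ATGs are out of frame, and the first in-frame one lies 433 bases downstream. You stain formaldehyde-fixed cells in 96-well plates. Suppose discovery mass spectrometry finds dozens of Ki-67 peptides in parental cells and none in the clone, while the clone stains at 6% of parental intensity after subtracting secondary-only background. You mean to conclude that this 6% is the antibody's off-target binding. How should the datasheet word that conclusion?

What your plate records is antibody-dependent fluorescence in an edited clone. Calling it off-target binding requires that the clone contain none of the epitope, which is a stronger claim than having a frameshift on every allele. Secondary-only subtraction deals with autofluorescence and stray secondary, and clonality makes surviving wild-type cells unlikely, so the question is what the edited alleles can still make.

Eight out-of-frame ATGs should intercept most scanning ribosomes, but they do not guarantee silence. Ribosomes that finish a short reading frame can reinitiate downstream, and alternative splicing or transcription starts can bypass the lesion. Starting 433 bases in would remove only about 145 residues from a protein of roughly three thousand, leaving the entire repeat region. Your antibody would bind that product specifically, and a few percent of normal output is plausible.

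The mass spectrometry seems to close this gap, but its sensitivity matters. Dozens of peptides against none establishes substantial depletion. At 6% abundance, however, each peptide would be about seventeen times weaker, and discovery acquisition could miss them all. Fixed-cell staining of a concentrated nuclear protein may well detect what a whole-lysate survey cannot.

The residual could therefore be cross-reactivity, shortened Ki-67, or any mixture of the two. Nuclear localisation would not settle this, since an unrelated target could also be nuclear. Fortunately, the useful claim survives either way: provided imaging is linear and background binding is similar in both lines, any remaining Ki-67 only makes the true off-target share smaller.

Word it as an upper limit: "In formaldehyde-fixed NIH-3T3 cells, Mki67 frameshift editing reduced background-subtracted staining by 94%. The remaining 6% is an upper estimate of off-target signal under these conditions and may include truncated Ki-67 below the detection limit of discovery mass spectrometry." I am confident in that limit. Residual Ki-67 is a real but unproven risk, so do not attribute the 6% to off-target binding.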